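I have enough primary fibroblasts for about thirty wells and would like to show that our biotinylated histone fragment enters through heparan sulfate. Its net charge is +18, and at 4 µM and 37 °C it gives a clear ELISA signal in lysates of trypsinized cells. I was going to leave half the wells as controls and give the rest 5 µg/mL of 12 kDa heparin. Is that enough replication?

Spend your first wells on doses. Your heparin supplies 5/12 = 0.42 µM chains, so the protein-to-chain ratio R is about 10. A chain with 55 charges accommodates only about n = 55/18 ≈ 3 fragments. Such an excess can produce aggregates and severalfold higher uptake, probably by endocytosis. It can also give inhibition, and experience varies between labs, so you must measure the direction.

1. Run duplicates at 0, 2, 5, 16, 48 and 150 µg/mL. Sites match protein near 16. Your competition control starts at 48, where R reaches n/3.

2. Use dynamic light scattering to compare protein alone with the 5 and 150 µg/mL mixtures. Do not clarify anything before dosing.

3. If a dose enhances uptake, compare it with protein alone, both at 4 °C. Expect the effect to reverse.

4. Repeat that dose at 37 °C using 20-sugar heparin, which should give neither particles nor enhancement.

Then decide on replication. A rise that passes these checks suggests aggregate uptake and remains compatible with your hypothesis, so save wells for heparinase treatment.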